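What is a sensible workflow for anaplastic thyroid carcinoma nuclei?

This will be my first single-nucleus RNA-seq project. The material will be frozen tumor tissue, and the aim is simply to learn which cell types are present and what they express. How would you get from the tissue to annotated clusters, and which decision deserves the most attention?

These data come from breaking open frozen tissue, collecting the nuclei and barcoding the RNA that travels with each one. Mitochondria belong to the cytoplasm, so analysts normally regard anything over roughly 5% mitochondrial counts as a bad profile.

That is the decision to revisit. Some anaplastic thyroid tumors put most of their nuclei into one high-mitochondrial cluster, despite intact RNA and reasonable gene detection. Both microenvironment and epithelial-derived nuclei land there. The epithelial-derived ones are likely to be malignant and can be hard to find in other clusters, so the normal rule could throw away much of the cancer. Sections show the signal without any isolation step. Whether it reflects dying cells or living tissue with abundant mitochondria remains open.

Here is what I would do:

1. Require an RNA integrity number of 7 or more.
2. Run ambient RNA correction and doublet removal.
3. Filter on counts and genes as you normally would, but let mitochondrial UMIs reach 50%. The cluster survives at that level, although stricter levels haven't been tried side by side with it.
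4. Use SCTransform to regress out mitochondrial content, and cluster. Don't be surprised if the high-mitochondrial group is still there.
5. Cluster that group again on its own and assign lineages with multiple markers. Background thyroglobulin can fake a thyroid identity, and anaplastic cells can look fibroblastic.
6. Delete only the debris, meaning profiles with few genes, few intronic reads and no discernible lineage. Describe the remainder as high-mitochondrial, and avoid the label "dying".

A strict cutoff is still correct if all it takes away is debris, or a small tail with the same cell types and clones as the nuclei you keep. It is also fine for a clean repeat preparation from adjacent sections that recovers the same populations. Outside those cases, stay at 50% and find out what the nuclei are before you remove any.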